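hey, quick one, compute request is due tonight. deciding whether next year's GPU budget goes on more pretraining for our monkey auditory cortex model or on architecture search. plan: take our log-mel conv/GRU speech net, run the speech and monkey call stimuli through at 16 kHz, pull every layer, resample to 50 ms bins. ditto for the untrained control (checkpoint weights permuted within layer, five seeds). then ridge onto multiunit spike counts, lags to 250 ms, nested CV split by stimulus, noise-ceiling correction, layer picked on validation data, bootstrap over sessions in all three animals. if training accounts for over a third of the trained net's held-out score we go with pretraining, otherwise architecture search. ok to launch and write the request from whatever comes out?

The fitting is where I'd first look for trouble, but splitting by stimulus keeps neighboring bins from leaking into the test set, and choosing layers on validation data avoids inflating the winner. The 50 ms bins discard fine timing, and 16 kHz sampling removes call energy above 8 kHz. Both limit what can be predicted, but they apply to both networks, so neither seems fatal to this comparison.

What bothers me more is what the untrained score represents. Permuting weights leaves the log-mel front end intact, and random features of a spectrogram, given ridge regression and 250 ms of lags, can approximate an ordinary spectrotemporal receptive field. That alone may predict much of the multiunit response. But does a permuted net actually pass that information on? The plan assumes that shuffling removes learning and nothing else, which seems safe because the architecture and weight distribution stay the same. Yet default initialization is scaled to keep signals well behaved, while trained weights are typically larger and depend on their arrangement. Scrambling them could saturate units and GRU gates, losing stimulus information that ridge cannot recover. All five seeds would share that handicap, and your rule would credit it to training.

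Suppose, for illustration, that trained scores 0.60, freshly initialized 0.50 and permuted 0.30. Training's share is a sixth, but you would measure a half and wrongly fund pretraining.

Launch with five default-initialized networks as the control, loading no trained weights or normalization statistics. Also run log-mel alone through the same lagged ridge, to check that their early layers roughly match it. Then apply your one-third rule to trained minus freshly initialized, and write the request from that.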